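What does a search miss when it expects a particular shape? Standard software for finding repetitive DNA looks for scattered elements and short repeating units. Long tandem arrays can escape both searches, leaving a believable but badly low total. Any narrow search risks reporting unfamiliar forms as absent.

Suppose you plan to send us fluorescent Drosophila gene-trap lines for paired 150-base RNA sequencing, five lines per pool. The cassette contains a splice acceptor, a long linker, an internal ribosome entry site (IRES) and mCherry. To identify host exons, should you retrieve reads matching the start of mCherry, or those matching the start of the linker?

Each query recognises one short feature, and loses any transcript without it. Messages lacking the linker would escape as the tandem arrays do, leaving a plausible but incomplete gene list. Here, though, one well-placed query should cover both forms.

We recommend mCherry. A trap can glow while splicing to a cryptic acceptor just before the reporter, removing linker and IRES. That occurs in a mosquito construct and is only a suspicion in your flies, which junction reads should settle.

Search both orientations for mCherry's first coding bases, using enough to have no genomic match, and require the mate to match mCherry. Follow each read upstream to the actual junction, then trim off cassette bases before mapping the host portion.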